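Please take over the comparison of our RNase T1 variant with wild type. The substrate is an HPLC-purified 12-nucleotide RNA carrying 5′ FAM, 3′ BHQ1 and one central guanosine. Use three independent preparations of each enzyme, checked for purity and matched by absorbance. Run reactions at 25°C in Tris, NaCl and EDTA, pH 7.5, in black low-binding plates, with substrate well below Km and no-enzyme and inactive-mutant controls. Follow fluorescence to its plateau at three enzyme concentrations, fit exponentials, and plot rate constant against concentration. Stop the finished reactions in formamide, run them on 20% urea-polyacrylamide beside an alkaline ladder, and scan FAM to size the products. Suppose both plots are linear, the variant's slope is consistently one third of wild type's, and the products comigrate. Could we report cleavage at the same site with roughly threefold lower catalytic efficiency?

Let's start with what the slope measures. With substrate well below Km, cleavage is first order, and the observed rate constant equals kcat/Km multiplied by enzyme concentration. The ratio of slopes is therefore the ratio of catalytic efficiencies, provided fluorescence tracks cleavage and the enzyme concentrations are comparable.

Could something else raise the signal? Binding might separate FAM from its quencher a little, but the gel shows that the RNA is actually cut. A contaminating nuclease is unlikely given the purity checks, and the no-enzyme and inactive-mutant controls would help expose one. EDTA suppresses metal-dependent cleavage without hindering T1, which needs no metal. Because we fit rate constants through to the plateau, absolute product brightness drops out.

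Next we should ask whether we simply have less working variant in the well. Absorbance counts inactive protein too, but three independent preparations would each need to be about two thirds inactive. That is possible, though nothing here suggests it, and T1 is normally well folded in salt at 25°C. Losing its single tryptophan would alter absorbance, but the usual sequence-based extinction coefficient handles that. Serious losses to the plastic would tend to bend or offset the plots, and we have straight lines in low-binding plates.

Then there is the site. T1 cuts after guanosine, leaving a cyclic phosphate that it slowly opens to a 3′ phosphate, and those ends can migrate slightly differently. However, the first step already releases the quencher, so the second cannot distort our rates. We also have only one guanosine, comigrating products and a gel that resolves single nucleotides. A different site disguised by different end chemistry would require an unlikely coincidence.

I am fairly confident that none of these risks undermines the comparison, so we can go ahead as planned. We can report cleavage at the same site with roughly threefold lower kcat/Km for this substrate under these conditions, without assigning the loss specifically to binding or chemistry.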